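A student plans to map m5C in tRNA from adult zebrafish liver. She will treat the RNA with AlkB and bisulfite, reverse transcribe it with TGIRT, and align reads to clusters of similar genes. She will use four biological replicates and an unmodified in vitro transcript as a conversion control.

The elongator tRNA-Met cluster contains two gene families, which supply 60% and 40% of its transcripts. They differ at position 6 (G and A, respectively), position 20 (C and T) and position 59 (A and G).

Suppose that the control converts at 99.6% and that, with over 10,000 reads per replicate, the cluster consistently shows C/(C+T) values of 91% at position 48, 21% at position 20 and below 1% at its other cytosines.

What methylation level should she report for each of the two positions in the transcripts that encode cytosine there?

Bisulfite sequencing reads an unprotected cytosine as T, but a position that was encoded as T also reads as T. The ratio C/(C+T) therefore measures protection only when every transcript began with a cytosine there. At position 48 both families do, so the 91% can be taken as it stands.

At position 20, it is tempting to divide 21% by the 60% that encode C, but does the other family always read as T? Its RNA has a uridine in the D loop, where modifications are common, including the bulky acp3U. AlkB removes certain methyl groups and would leave that in place, and TGIRT often inserts a wrong base when it reads through a modification. If about half of that family's reads came out as C, they would supply the whole 21% without any methylated cytosine. An unmodified control could not reveal this, and every replicate would repeat it. Position 20 is also not an established m5C site, whereas 48 is.

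She should report about 91% m5C at position 48 and give no level for position 20 yet, noting that the signal may come from a misread uridine. Bisulfite leaves G and A intact, so she can sort her existing reads by positions 6 and 59. Only C retained in reads with G6 and A59 would support a methylation call.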